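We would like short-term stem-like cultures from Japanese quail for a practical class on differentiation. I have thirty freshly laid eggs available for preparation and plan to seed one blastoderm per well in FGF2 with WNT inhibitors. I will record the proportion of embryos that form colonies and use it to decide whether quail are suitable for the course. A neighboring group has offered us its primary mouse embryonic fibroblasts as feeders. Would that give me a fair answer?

The proportion of embryos forming colonies can depend heavily on which fibroblasts lie beneath them. For chicken in this medium, primary mouse embryonic fibroblasts support around one embryo in ten, whereas the STO line supports the large majority. A poor result on the donated cells alone could therefore make you reject quail unfairly. The ranking may differ in quail, so test it directly.

1. Obtain STO as your leading candidate. Inactivate it with 10 µg/mL mitomycin C for two hours and wash.
2. Plate STO and inactivated primary cells in separate gelatin-coated wells a day ahead.
3. Randomly assign half of the embryos to each feeder, using one dissociated area pellucida per well.
4. Give every well both IWR-1 and XAV-939 with 4 ng/mL FGF2, refreshed daily. Resist adding extra FGF2, which impairs passaging in chicken.
5. Passage after two to three days, and calculate colony-forming embryos over seeded embryos for each feeder.

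Check POUV and NANOG expression before adopting the better condition. Derive the cells shortly before class, since they may last only a few passages.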